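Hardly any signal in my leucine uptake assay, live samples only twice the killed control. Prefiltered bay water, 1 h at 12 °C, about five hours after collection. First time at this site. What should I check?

My first suspect is the prefiltration, since in bay water much of the activity can be on particles, and a fine filter such as GF/F removes many free cells too. Look at the raw dpm first, though. With the microcentrifuge method, a killed control should be around 100 dpm or less.

If yours is many hundreds, the problem is background. Add TCA to 5% at least ten minutes before the label, wash twice with cold 5% TCA and once with 80% ethanol, and try fresh isotope if it stays high.

If the blank is low, use whole water and start within an hour of collection, holding it at in situ temperature. Next, check the leucine concentration, because the usual 20 nM can be well below saturation in a productive bay. The site may also just be slow at 12 °C, which a longer incubation will fix.

One run will separate these. Compare fresh whole and prefiltered water at 20 and 100 nM for one and three hours, with killed controls for each, and include water from a site that has worked before. If that fails too, count an aliquot of the stock and check that you aren't aspirating the invisible pellet. Spinning tubes with the hinge outward tells you where it is.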